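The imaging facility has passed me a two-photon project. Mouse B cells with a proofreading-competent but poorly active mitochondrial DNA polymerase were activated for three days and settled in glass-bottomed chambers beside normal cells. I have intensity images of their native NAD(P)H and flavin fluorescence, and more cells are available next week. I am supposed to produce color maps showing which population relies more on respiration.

Coloring each cell by FAD/(NAD(P)H+FAD) is easy, but labeling that scale "respiration" could reverse the story. Normal B cells brighten in NAD(P)H as they activate. Those with a longstanding mitochondrial DNA replication defect can stay about as dim as unstimulated cells, which pushes their ratio up, opposite to an acute block. A microscope sees the same fluorophores as a cytometer, so it inherits the ambiguity.

What I really need is a time course. I will plate unstimulated and activated cells of each genotype and allow 45–60 minutes in either glucose-free or glucose-containing medium. With laser power, detector gain and stage temperature fixed, I will image the same fields before and after oligomycin, starting my titration near 10 µM and waiting for a plateau. A vehicle chamber will reveal bleaching.

Beside each ratio map I will show both background-subtracted channels and the NAD(P)H change. High-ratio cells that fail to brighten are my candidates for defective respiration.

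The reversal has limited support and labs disagree, so I will test my interpretation by respirometry on parallel cultures.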